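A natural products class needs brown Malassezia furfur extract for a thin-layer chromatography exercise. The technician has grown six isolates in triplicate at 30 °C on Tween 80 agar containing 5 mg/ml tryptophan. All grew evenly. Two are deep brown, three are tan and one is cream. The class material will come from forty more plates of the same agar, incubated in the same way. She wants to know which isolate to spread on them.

Most people would take the darkest isolate, and following the colour back to its source shows that this is right.

The pigment on a plate is roughly the amount of yeast multiplied by the pigment made per unit of yeast. That second factor belongs to the strain and medium together, since it responds to nitrogen, carbon and inorganic sulfur. A ranking on one medium therefore need not hold on another.

This causes trouble when a pale plate is taken to show what a strain can do in general. On Tween 80 agar with up to 0.5 mg/ml tryptophan, a capable producer may look weak. Anyone seeking a true low producer should screen on peptone-free mDixon or a sulfate-containing glucose, salts and lipid medium, then check pale isolates on the other.

Here, however, the class material will come from the same agar under the same conditions. Any effect of the medium applies equally to the test plates and the harvest, so the colour already measures what she needs. Tween 80 agar at 5 mg/ml tryptophan is also a workable medium for preparing these metabolites. Whether the cream isolate would brown elsewhere cannot change her choice.

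She can proceed in the ordinary way.

1. She compares the two darkest isolates with an uninoculated plate, looking at both colonies and agar because pigment is retained as well as secreted.

2. She picks the one that is more consistent across its three plates. Correcting for growth is unnecessary because she wants total material per plate.

3. She extracts one existing plate, including its agar, and runs it beside an uninoculated plate extract to check that students will see clear bands.

4. She inoculates the forty plates and keeps the temperature and incubation time unchanged.

Her record should say that this isolate pigmented well under these conditions. No further screen is needed.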